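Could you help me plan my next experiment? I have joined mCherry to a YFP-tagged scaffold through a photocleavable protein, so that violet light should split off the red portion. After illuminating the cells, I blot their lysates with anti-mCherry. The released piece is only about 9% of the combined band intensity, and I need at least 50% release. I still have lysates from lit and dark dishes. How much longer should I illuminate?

Keep the illumination unchanged for now, because you may already be near your target. Anti-mCherry blots can undercount a released fragment enough to shrink apparent cleavage fivefold or more.

First, probe your saved lysates with anti-GFP and calculate cut scaffold divided by cut plus intact scaffold. Then confirm without blotting: separate native lysate by size exclusion and measure the released peak's share of mCherry fluorescence.

Evidence for this bias comes from few constructs, so yours needs its own check. Add light only if those measurements also fall short.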